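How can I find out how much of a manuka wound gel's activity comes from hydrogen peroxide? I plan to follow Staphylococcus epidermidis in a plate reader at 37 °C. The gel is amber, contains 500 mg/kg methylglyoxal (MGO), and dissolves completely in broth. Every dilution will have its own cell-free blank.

**Best answer:** Most people would worry about the colour, but your blanks cover that.

The harder part is dividing one effect between two agents by removing one, since the remover may weaken both. In flowing blood, GsMTx-4 is used to block force-sensitive channels, but it also inhibits an ATP receptor that helps clots grow, inflating the channels' apparent role.

Your natural choice is catalase, which can also ease inhibition by MGO alone. I would suspect an inflated peroxide share, although a gel may behave differently from plain honey.

So use catalase, but also prepare the gel base with artificial honey and matching MGO. Dilute both products identically and run each with and without enzyme. Compare growth delays over 24 hours, since low doses of manuka mainly prolong lag. Claim a peroxide contribution only if catalase recovers more hours in the real gel than in the imitation, beyond replicate error.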